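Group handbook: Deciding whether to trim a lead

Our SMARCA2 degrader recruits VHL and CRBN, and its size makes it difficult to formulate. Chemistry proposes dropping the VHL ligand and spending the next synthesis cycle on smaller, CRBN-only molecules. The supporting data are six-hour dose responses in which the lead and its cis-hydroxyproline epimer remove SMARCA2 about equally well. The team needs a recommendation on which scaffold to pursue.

Hold the redesign until you know what VHL does for the lead itself. An epimer can build up to a higher level inside cells and keep pace through CRBN alone. A trimmed molecule may inherit neither that exposure nor the lost VHL activity.

1. Run the unmodified lead in matched wild-type, VHL-knockout and CRBN-knockout cells. This is the deciding experiment because it holds the chemistry constant. Include independent clones, as clonal variation can inflate shifts. If knockouts are unavailable, pretreat with 20 µM VH298 or pomalidomide and verify each block with a single-ligase degrader.

2. Add the epimer to the VHL-knockout plates. Both molecules depend on CRBN there, so greater epimer potency exposes an advantage that also distorts the original comparison.

3. Measure CRBN tracer displacement in live and lysed cells to distinguish binding from access. Compute R = IC50(live)/IC50(lysed). Matching lysed values and a smaller epimer R point to greater intracellular availability. Read before and after six hours, since gaps can grow. The evidence for this effect is narrow and indirect, so establish it for this scaffold.

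4. Collect time courses, because endpoints can hide differences in speed. Fit the fraction remaining at each dose to F(t) = 1 − Dmax × (1 − exp(−λt)), where Dmax is the maximal fractional loss. Plot the rate λ against concentration, omit hook-effect doses, and take the plateau as λmax. If the two knockout plateaus sum to the wild-type plateau, their proportions approximate the ligases' shares.

5. Validate the system using protein levels, since inhibition alone can reduce viability. Expect no degradation from the epimer in CRBN knockouts, the N-methyl glutarimide analog in VHL knockouts, or the doubly disabled analog anywhere.

6. Recommend trimming if VHL removal changes neither potency nor rate, since the arm then adds no detectable benefit in these cells. Otherwise, weigh the measured loss against the formulation gain.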